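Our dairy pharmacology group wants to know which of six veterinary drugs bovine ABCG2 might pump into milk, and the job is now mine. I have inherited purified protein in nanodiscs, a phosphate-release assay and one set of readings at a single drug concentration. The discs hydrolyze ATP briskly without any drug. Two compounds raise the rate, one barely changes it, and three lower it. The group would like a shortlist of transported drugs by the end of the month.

If I list only the two stimulators, I could miss drugs that reach milk. The measured rate is roughly v = (1 − f) × v_empty + f × v_loaded, with f the share of pumps cycling with drug bound. Any cargo whose cycle is slower than the empty one lowers the rate, and my brisk baseline makes that more likely. Human ABCG2 behaves this way with topotecan, which stimulates it in liposomes yet slows it in nanodiscs. Smaller estrone-3-sulfate stimulates in both, so the discs have not simply reached top speed.

First, I will look for information on each drug in this same membrane system. I cannot borrow a direction from liposome results.

Second, I will run vehicle, all six drugs, a known stimulator and the inhibitor Ko143 on one preparation. I will start at 37 °C with 2 mM ATP, 10 mM MgCl₂ and 50 µM drug. Estrone-3-sulfate is my candidate stimulator, though I must verify it on the bovine protein.

Third, I will titrate each drug to size its effect, then check the direction in independently assembled discs.

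Fourth, I will repeat the assay in proteoliposomes and tabulate rates per milligram beside fold changes. A depressed disc rate may still exceed a stimulated liposome rate.

Fifth, and most important for the shortlist, I will measure ATP-dependent uptake of each drug itself, including the three that lowered hydrolysis. Competition with a labeled probe would not prove transport. Nor can ATP consumption give me flux, since ABCG2 can spend around twenty ATP per molecule moved.

The evidence for reversal is narrow, and it may not extend to cattle. Bulky cargo probably delays closure of the nucleotide-binding domains, but that is an inference, so I will not sort drugs by size. Lipids could matter as well as the scaffold, so I will match them where I can.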